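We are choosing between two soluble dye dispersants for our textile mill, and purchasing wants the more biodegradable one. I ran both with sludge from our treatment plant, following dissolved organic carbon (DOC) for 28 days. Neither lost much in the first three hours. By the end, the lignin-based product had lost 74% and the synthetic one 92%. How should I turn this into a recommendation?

Rank them by oxygen uptake, measured alongside DOC in the same bottles. Your apparent winner may simply yield stickier fragments. Those would form after the three-hour sample and leave solution without being mineralized.

Aerate fresh sludge overnight, wash it, and use 100–500 mg/L solids at 2.5–4 mg per mg test carbon. Set up replicate pressure-sensing bottles with sodium hydroxide traps, including blanks, a reference and toxicity controls. The sealed headspace must supply the product's full oxygen demand plus about 1–1.3 mg O₂ per mg solids. Keep everything dark at a steady 22–25 °C for 28 days, taking DOC at both ends.

For each product, subtract blank uptake, divide by the dose's measured chemical oxygen demand, and multiply by 100. Biomass growth explains a modest shortfall against DOC. A large shortfall with oxygen under 60% points to removal without mineralization.

This adaptation is unstandardized, and the supporting evidence is too slight to give a correction factor. Until you have both readings, tell purchasing that either product's biodegradation may be well below its removal.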